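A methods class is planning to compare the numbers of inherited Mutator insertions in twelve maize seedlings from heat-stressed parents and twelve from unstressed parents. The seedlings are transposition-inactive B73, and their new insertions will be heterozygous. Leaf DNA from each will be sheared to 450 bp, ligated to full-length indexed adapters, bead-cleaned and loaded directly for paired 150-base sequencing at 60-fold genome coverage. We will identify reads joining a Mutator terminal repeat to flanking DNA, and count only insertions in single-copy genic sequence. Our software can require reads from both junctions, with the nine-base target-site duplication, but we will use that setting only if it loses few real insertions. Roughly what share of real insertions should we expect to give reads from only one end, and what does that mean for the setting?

A heterozygous insertion lies on one of two homologues, so 60-fold coverage gives it about 30-fold. If a read needs 20 bases on each side of a junction, about 110 of its 150 positions are useful, giving 30 × 110/150 = 22 reads per junction. Under random sampling, the chance that either junction has none is about 2 × e^(−22), or less than one in a billion. Any meaningful loss must therefore be systematic.

The inverted terminal repeats could pair into a hairpin, but typical Mutator elements exceed a kilobase, so a 450 bp fragment will carry only one end. The two junctions are sampled as separate, ordinary molecules.

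Mutator favours GC-rich gene starts, where PCR could deplete one flank. This library has no PCR step, however, and residual sequencing bias would have to be severe. Even at a third of the expected depth, about seven reads, the loss would be 2 × e^(−7), or roughly 0.2%.

The terminal repeats cannot be placed uniquely, but the flanks supply the position, and these are single-copy sequence in the reference background. Mates add further anchoring. Somatic insertions and excisions could give sparse or confusing junctions, but these seedlings are transposition-inactive. Ligation chimeras can give one-ended signals, but those are false insertions that the setting should remove.

What remains is the occasional real insertion with an adjacent deletion, damaged end or imperfect duplication. Its frequency cannot be calculated from coverage, but clean nine-base duplications are the norm for Mutator.

The expected one-ended share is therefore close to zero, probably around a percent or less once such oddities are included. That figure is a judgement, whereas the negligible sampling loss is firm. The class should require both junctions and the duplication.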